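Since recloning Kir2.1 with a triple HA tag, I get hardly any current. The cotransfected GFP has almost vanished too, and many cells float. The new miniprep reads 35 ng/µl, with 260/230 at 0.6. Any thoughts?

My best bet is the miniprep. A tag that only disabled the channel wouldn't wipe out the GFP or lift the cells. The low 260/230 suggests guanidine carryover, although it is less reliable in dilute samples, and at 35 ng/µl you add a lot of eluate, along with any salt, ethanol and endotoxin.

Grow a fresh colony and make an endotoxin-free midiprep, aiming for at least 500 ng/µl and a 260/230 near 2. Meanwhile, ethanol precipitation with two 70% washes will remove salt, though not endotoxin. Send the plasmid for full sequencing too, since a poor yield can accompany a rearrangement.

Then transfect GFP with empty vector, the old Kir2.1 plasmid, the suspect miniprep or the clean prep, using about 1 µg total per 35 mm dish. If only the miniprep fails, you have your answer. If everything fails, replace the cells and transfection reagent.

If clean, verified DNA still kills cells, suspect excessive expression, use a quarter as much channel plasmid and record at 24 hours. If GFP and cell health recover but there is still no inward current sensitive to 100 µM barium, the tag becomes the suspect. Kir2.1 has export signals and a PDZ-binding motif in its cytoplasmic regions, and extracellular insertions can disturb folding, so try moving the tag or using a single HA.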